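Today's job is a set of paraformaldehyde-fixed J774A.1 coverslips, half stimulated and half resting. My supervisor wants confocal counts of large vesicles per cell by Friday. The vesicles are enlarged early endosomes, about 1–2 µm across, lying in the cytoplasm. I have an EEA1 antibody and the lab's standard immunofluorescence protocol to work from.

The usual 0.1% Triton X-100 step has the drawback of stripping large extracellular vesicles from fixed cells. That matters when the objects being counted sit on the outer surface, already separated from their parent by a membrane. Mine are endosomes, held within fixed cytoplasm, so they have no surface attachment to lose. I'll go ahead with 0.1% Triton in PBS for 10 minutes, wash, block and stain normally. Then I'll count EEA1-positive rings through each stack, using the same settings for both groups and making no allowance for detachment.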